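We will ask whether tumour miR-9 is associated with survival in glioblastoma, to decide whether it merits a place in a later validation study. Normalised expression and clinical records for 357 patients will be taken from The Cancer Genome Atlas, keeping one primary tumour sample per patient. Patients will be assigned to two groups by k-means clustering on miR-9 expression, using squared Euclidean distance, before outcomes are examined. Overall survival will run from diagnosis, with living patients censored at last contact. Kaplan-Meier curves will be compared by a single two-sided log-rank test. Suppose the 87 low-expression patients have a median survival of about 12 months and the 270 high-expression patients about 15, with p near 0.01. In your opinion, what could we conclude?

Let's first ask whether the grouping could have manufactured the result. Searching cut-points for the best survival split would do that, but our clustering never sees outcomes and we run one test, so the p value keeps its usual meaning. Unequal groups are fine for a log-rank test. However, k-means will divide even a smooth distribution, so we haven't shown two biological classes.

Next, miR-9 might track age, IDH status, expression subtype or the amount of normal brain in the sample. These could plausibly explain some or all of a three-month gap. That matters for claiming independent prognostic value or causation, but our question is only whether an association deserves follow-up. A processing batch artefact would be more damaging, though it would need to track both measured expression and survival, and nothing here suggests that.

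We can conclude that low tumour miR-9 is associated with modestly shorter overall survival in this cohort, about 12 versus 15 months, and that it merits a place in the validation study. There we should prespecify the assay and cut-off, also analyse expression continuously, and report a hazard ratio adjusted for age, performance status, treatment, IDH status and MGMT methylation.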